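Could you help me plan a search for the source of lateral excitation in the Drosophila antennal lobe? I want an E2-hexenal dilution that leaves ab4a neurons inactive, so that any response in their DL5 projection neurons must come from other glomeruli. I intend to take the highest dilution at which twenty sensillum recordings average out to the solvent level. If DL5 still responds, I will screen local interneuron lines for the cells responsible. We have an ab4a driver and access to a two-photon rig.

Your screen depends on there being no direct input, so test that first. Dozens of ab4a axons converge on DL5, and calcium imaging of their terminals can detect an E2-hexenal response that averaged sensillum recordings miss. Pooling is the likeliest explanation. The evidence extends to only one dilution, with genotype uncontrolled, but it concerns your very neurons and odor. You could spend months seeking a lateral source for a direct response.

1. Put a confidence interval on the spike response at your candidate dilution. Call it "not detected", and treat the upper limit as input you have not excluded.
2. Drive GCaMP6f in ab4a, and use those flies for the electrode work too. Keep odor delivery and trial numbers the same, and settle the analysis windows now.
3. Expose the antennal lobes and find a plane containing both DL5 glomeruli. Acquire at 11 Hz with excitation at 925 nm.
4. Test three or four dilutions spanning your candidate, weakest first, with solvent trials mixed in. Deliver three 500 ms pulses of each, leaving 45 s between them.
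5. Draw around both glomeruli and take the mean ΔF/F of all enclosed pixels over the three pulses. Accept a response if it is larger than solvent and belongs to a rising concentration series.
6. Record DL5 projection neurons at those same dilutions.

Take care when you begin manipulating interneurons. GABA receptor drugs can shift terminal calcium, so neither a changed nor an unchanged image settles whether receptor sensitivity moved. Collect spike dose-response curves alongside it. If the two disagree, consider presynaptic inhibition, synapse number and terminal calcium regulation before proposing a hidden change in the antenna.

If the terminals respond at your candidate dilution, drop the claim that it isolates lateral input and try a lower one. Start the screen only if projection neurons still respond where neither method detects ab4a activity, and state those detection limits with your result.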